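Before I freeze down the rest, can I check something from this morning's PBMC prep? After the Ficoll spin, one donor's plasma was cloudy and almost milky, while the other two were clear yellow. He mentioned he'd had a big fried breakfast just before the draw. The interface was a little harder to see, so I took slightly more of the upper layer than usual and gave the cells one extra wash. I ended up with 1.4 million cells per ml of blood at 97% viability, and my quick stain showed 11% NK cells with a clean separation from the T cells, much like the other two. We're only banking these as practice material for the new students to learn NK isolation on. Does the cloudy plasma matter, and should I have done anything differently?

The cloudy plasma doesn't matter here, so go ahead and freeze them. It's almost certainly lipaemia from the breakfast, as chylomicrons can turn plasma milky for several hours after a fatty meal. They stay mostly in the plasma layer and wash away. Your yield of 1.4 million cells per ml, 97% viability and 11% NK cells are all normal.

You handled it sensibly, too. Taking more of the upper layer mainly brings along extra plasma and platelets, and the additional wash was the right response. If a pellet ever leaves a persistently cloudy supernatant, a spin at about 200 g for 10 minutes helps clear platelets. For future draws, a light, low-fat meal will make the interface easier to see, but donors needn't fast for this.

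Freeze as usual, for example at 10 to 20 million cells per ml in 90% FBS with 10% DMSO, in a controlled-rate container at minus 80 overnight, then move the vials to liquid nitrogen. At 11% NK cells, a 20 million cell vial holds roughly 2 million, so the students might recover around a million after thawing and isolation. Put the NK percentage on the vial record so they can work out their own recovery.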